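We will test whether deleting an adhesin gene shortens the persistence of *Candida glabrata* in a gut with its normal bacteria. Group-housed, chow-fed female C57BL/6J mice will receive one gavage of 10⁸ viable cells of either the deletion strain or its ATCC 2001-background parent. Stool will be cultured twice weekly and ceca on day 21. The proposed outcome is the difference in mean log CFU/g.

A quick reading would dismiss plates with five colonies as failed colonization, and averaging only positive mice could hide a defect that appears as clearance. Without antibiotics, wild-type cecal carriage can be merely 10³ CFU/g at three weeks. Low counts will therefore not trigger antibiotic treatment, which would disturb the community of interest.

**Entry condition.** Because persistence varies between laboratories, with some seeing loss inside two weeks, a few wild-type cages on plain water will be run first. Most mice must plateau and remain positive on day 21, while separately housed saline controls stay negative.

**Quantification.** Every weighed sample will have an undiluted plate on chromogenic Candida agar. Burden is (colonies × dilution factor × homogenate volume)/(plated volume × grams). Each negative will be reported with its one-colony detection limit, targeted at 200 CFU/g or lower.

**Outcomes.** Each strain's fraction positive will accompany its log CFU/g at every time point, displayed by cage.

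**Interpretation.** Sustained negatives after a viable inoculum will count as true clearance. We will attribute that loss to the deletion only where the parent persists alongside it.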